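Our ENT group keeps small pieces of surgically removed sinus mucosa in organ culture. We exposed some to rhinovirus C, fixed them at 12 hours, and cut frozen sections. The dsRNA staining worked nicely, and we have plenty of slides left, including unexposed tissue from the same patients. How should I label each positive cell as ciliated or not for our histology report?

**Best answer:** Most people would look for an acetylated α-tubulin tuft. However, infected ciliated cells can lose that apical staining by 12 hours while keeping FOXJ1, so you would undercount them. Co-stain for FOXJ1, set its threshold on your unexposed tissue, and call FOXJ1-positive cells ciliated even when they look bare. Note the tubulin pattern separately.

This comes from limited work in cultures, and reports are mixed, so verify it in your explants. Bare FOXJ1-positive cells should be more frequent among infected cells than among their neighbors or in controls.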